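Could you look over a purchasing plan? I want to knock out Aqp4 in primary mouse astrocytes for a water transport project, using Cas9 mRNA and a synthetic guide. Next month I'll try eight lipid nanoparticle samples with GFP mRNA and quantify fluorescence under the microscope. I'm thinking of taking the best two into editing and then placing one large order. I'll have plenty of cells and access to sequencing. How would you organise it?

The main change I'd make is to drop the cut from eight to two. In cultured neurons derived from human stem cells, a formulation can look several times brighter than another and yet achieve less than half its editing. Whether that carries over to mouse astrocytes is open, but testing only your two brightest would never reveal a better editor among the other six.

1. Do the microscopy as planned. Use it to establish that RNA is being delivered and to look for unhealthy cultures. Keep the weaker samples in the running.

2. Load each candidate with your Cas9 mRNA and the same chemically modified Aqp4 guide, and give every well the same total RNA. For reference, workable conditions in neurons are 1:1 mRNA to guide by mass, 125 ng altogether per 20,000 cells in 100 µL, and three wells per formulation. You would need to see whether those amounts suit astrocytes. What matters most is that all candidates are treated alike.

3. Harvest everything at the same interval after transfection and sequence the target. Two weeks works in neurons, where indels build slowly and a four-day reading falls short of the final level. Your cells may follow a different schedule, so don't assume that a single reading shows their plateau.

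4. Record survival for each formulation. Sequencing describes the cells that remain, and a high editing percentage won't help if too few are left for your transport assays.

5. Before the large order, make the winning particles again and try them on a new astrocyte preparation. If you later change editor or move into live mice, redo the comparison there.

Should the brightest sample also edit best, keep it for this cargo in these cells. Should a dimmer one beat it and leave you enough healthy astrocytes, order the dimmer one.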